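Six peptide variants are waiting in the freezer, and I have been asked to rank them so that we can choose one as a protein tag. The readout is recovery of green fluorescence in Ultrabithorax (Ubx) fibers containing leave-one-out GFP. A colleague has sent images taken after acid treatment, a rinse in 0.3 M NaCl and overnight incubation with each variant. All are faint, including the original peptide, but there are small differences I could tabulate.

Recovered fluorescence reports binding only where the pocket is accessible. In these fibers, the stripped GFP seems to attach to positively charged Ubx by the negative residues encircling that pocket. With even the original peptide faint, a ranking of these images could be a ranking of noise.

I need fresh fibers exposed to 1.0–1.25 M NaCl as they are stripped and as they refold. Going up to just 0.5 M would not free the sites, and 1.5 M would make even the blanks bright. I will use 100 mM glycine-HCl at pH 2.0 and three washes of 100 mM sodium phosphate at pH 8.0, with 1.25 M NaCl throughout.

Because the blocking is an inference from sparse evidence, my first check is the original peptide, at 120 µM overnight, against a blank. If they separate clearly, I will run all six variants on replicate fibers of 10–20 µm. I will correct green intensity for diameter and blue dityrosine signal, scale it to untreated fibers and rank only differences that exceed the scatter.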